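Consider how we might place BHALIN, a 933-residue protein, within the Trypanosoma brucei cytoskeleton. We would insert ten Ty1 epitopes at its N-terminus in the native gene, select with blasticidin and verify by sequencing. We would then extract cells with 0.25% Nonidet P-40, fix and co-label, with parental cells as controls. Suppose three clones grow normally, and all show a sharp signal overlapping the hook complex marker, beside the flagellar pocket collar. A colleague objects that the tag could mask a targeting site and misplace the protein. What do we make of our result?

Tagging the native gene generally keeps expression near its usual level, since we add no extra copies and retain the 3′ untranslated region that governs much of trypanosome gene regulation. Detergent then removes membranes and soluble protein, leaving what is firmly attached to the cytoskeleton. A sharp signal in these preparations, absent from parental cells, therefore marks a structure to which the tagged protein binds.

We can weigh our colleague's objection by asking what masking would produce. Ten Ty1 epitopes add roughly a hundred residues, which could cover a site at the N-terminus. But a protein that loses its targeting site usually becomes diffuse or is degraded, and we would see little or nothing after extraction. To mislead us, the tag would have to both keep BHALIN from its real destination and leave it stably bound to one small, different structure. Ty1 is widely used in trypanosomes and has no recognised affinity for the hook complex. Nor would we expect aggregates to follow that marker consistently, particularly without overexpression. Tags can redirect proteins whose N-terminal signals govern mitochondrial import or secretion, but nothing we have seen points to such a protein.

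The three clones show that the pattern is reproducible and is no accident of one integration, although they all share the same tag. Their normal growth shows that the fusion is not appreciably toxic. It says less about function, since an untagged allele may remain, but our conclusion does not depend on it. The decisive evidence is the precise, detergent-resistant signal, which is what successful targeting looks like.

We therefore conclude that BHALIN is a cytoskeleton-associated protein located at the hook complex, next to the flagellar pocket collar, to the resolution of light microscopy. We can report that location and go on to ask what the protein does there.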